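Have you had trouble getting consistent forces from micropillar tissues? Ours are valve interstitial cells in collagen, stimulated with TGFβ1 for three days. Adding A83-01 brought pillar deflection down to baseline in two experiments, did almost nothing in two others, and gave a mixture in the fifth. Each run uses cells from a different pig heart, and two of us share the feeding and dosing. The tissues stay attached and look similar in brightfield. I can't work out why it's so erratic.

Variable forces are common with these cells, but an inhibitor swinging between complete and no effect makes me suspect dosing first. I'd consider three causes, in this order.

1. The A83-01 exposure varies. It has limited stability in solution, and adding it after TGFβ1 gives signalling a head start. Make fresh 10 mM stock in dry DMSO and freeze single-use aliquots, protected from light. Pretreat at 1 µM for an hour, then renew both compounds together daily from a shared master mix, with matched DMSO in controls. Compare what each of you actually does, including your dilutions and how much medium you leave behind.

2. Some isolates are already myofibroblasts. Pig valve cells activate readily on plastic, and ALK5 inhibition prevents activation better than it reverses it. Brightfield won't reliably show this. Use passages 2 to 3, standardise days on plastic and serum lot, and check αSMA before casting.

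3. Other sources of force mask the effect. Serum drives contraction independently of TGFβ, and cell number varies between tissues. Use about 1% serum during treatment if tolerated, remix cells while casting, and compare each tissue with its own deflection before dosing.

Start by lining up the five runs against operator, final dose, stock age and passage. The mixed run is most informative, because the pig can't explain differences within it. See whether its failures follow a plate, person or casting order.

Then, if you have frozen cells, run one responsive and one unresponsive isolate together. Have each of you dose vehicle, TGFβ1, fresh inhibitor alone and the combination, with about six tissues per group. Fix extras an hour after stimulation for nuclear SMAD2/3, and stain again on day three.

If everything now responds, the old stock or routine was probably responsible. Persistent nuclear SMAD points to dosing, especially if it follows one person. If SMAD is suppressed but force stays high, check whether inhibitor alone pulls above vehicle, and titrate down if so. Some ALK5 inhibitors can themselves drive collagen remodelling at high doses, though that may not apply to A83-01. Otherwise, suspect prior activation in that isolate, and go back to earlier passages, analysing each pig as its own replicate.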